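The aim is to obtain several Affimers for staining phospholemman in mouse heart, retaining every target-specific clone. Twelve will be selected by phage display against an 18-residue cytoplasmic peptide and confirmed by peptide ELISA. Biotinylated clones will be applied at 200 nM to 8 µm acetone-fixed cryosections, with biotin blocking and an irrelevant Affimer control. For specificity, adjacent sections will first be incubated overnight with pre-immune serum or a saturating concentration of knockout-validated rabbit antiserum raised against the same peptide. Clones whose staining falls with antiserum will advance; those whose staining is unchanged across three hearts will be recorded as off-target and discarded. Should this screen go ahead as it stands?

The discard rule assumes that any Affimer bound to phospholemman must lose signal after antiserum. Because every specific clone is to be kept, the screen depends on whether a true binder could stain unchanged.

Loss of antigen is one consideration, since acetone removes lipid without crosslinking and a small membrane protein could leach out overnight. The pre-immune sections undergo the same soak, however, so this would weaken both arms without disguising competition. Endogenous biotin, plentiful in cardiac mitochondria, could give an unblockable signal, but biotin blocking and the irrelevant Affimer cover it.

Separate epitopes are a closer question. Eighteen residues leave little room beside a bound IgG, so most clones should be obstructed. Yet an antiserum can concentrate on one end of a peptide, while a binder of roughly 12 kDa reaches the other end or recognises a conformation the antibodies ignore. Saturation means only that the antibodies have filled their own sites. Knockout validation shows that those sites belong to phospholemman, without showing that they cover everything an Affimer can bind.

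The block must also last. The antiserum is applied first, and once it is removed, antibodies that dissociate are not replenished. A tight Affimer at 200 nM can occupy the vacated sites and stay there. Bivalent binding will slow this exchange, but any escape would favour the strongest clones. Both routes would recur in all three hearts, so replication could not distinguish them from off-target staining.

The screen should therefore proceed only with the discard rule changed. Reduced staining supports advancement, while unchanged staining should be recorded as unresolved. Those clones should be applied to phospholemman-knockout and wild-type heart sections processed together, retained if staining disappears in the knockout, and discarded if it persists. It is quite possible that none of the twelve would have been misjudged, but competition alone clearly cannot establish that, and one wrongly rejected clone would defeat the stated aim.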